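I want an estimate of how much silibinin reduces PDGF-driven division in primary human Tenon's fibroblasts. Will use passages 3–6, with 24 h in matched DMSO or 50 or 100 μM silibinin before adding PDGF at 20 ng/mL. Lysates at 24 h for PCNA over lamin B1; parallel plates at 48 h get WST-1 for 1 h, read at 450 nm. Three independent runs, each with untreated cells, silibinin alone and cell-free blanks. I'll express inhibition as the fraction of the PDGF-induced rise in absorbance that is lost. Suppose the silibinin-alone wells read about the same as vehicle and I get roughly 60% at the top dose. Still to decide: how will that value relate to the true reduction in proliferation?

WST-1 is reduced to a soluble formazan by metabolically active cells, so within its linear range, blank-corrected absorbance roughly tracks viable cell number. Killing would lower it just as slower division would. However, the silibinin-alone wells have had the same dose for the same 72 hours and read like vehicle, so appreciable general toxicity or metabolic suppression is unlikely. The cell-free blanks cover direct dye reduction. Death would have to occur only after PDGF stimulation, and nothing here points to that.

Using the PDGF-induced rise removes the signal from cells that would have been there anyway. The 60% should therefore be a reasonable estimate of the reduction in PDGF-driven proliferation, approximate because activity per cell can vary. For illustration, if PDGF raises absorbance from 1.0 to 2.0, the treated wells read 1.4, which is 60% less added growth but only 30% less total signal. A fall in PCNA over lamin B1 would corroborate reduced cycling, without needing to match numerically. I will report roughly 60% inhibition of PDGF-stimulated growth at 100 μM by WST-1.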